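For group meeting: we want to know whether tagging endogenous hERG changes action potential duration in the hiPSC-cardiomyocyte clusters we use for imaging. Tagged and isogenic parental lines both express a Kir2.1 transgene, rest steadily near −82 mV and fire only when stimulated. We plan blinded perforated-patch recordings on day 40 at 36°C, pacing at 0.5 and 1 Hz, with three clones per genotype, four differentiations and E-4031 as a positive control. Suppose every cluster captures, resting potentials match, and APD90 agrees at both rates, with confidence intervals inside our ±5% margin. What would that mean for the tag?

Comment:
We should first ask whether this experiment could give matching numbers even if the tag did something. Kir2.1 is the obvious candidate. We use it to hold the cells near −82 mV and keep them quiet, but it also carries outward current during late repolarisation. That can reduce how much APD90 depends on hERG, so a modest loss of hERG current might leave the duration almost unchanged. A response to E-4031 would show that hERG contributes, although a strong block would not tell us how small a deficit we could detect.

Does that undermine our answer? It would if we were claiming that the tagged channel behaves normally in every respect. But we are asking about duration in the clusters we image, and those clusters contain Kir2.1. If it cushions a small channel defect during recording, it also cushions that defect during imaging. Removing it would mean testing a different preparation.

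Pacing imposes a rhythm and could conceal a difference in spontaneous firing, but these cells have none. It also removes rate as a source of APD differences, and capture in every cluster means we haven't selected only the cooperative ones. The perforating agent can add leak, and coupling averages the voltage across neighbouring cells. Still, matching, strongly negative resting potentials argue against troublesome leak, and the coupled cluster is the unit we care about.

Could variation between lines have buried an effect? We have three clones per genotype, four differentiations and blinded recordings. With intervals that reflect that replication, falling inside ±5% is positive evidence of equivalence, which is much stronger than failing to find a significant difference.

We would therefore conclude, with good confidence, that the tag does not change APD90 by more than our margin in these day-40, Kir2.1-expressing clusters at 36°C and 0.5 or 1 Hz. We would word the claim that way, leaving hERG current itself unclaimed, and carry on imaging without further experiments.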